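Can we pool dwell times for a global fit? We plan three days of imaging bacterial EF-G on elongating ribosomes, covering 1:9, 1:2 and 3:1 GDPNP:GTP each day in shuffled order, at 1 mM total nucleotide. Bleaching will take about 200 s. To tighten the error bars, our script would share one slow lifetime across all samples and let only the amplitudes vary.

Best answer: Day-to-day drift won't masquerade as a ratio effect, because every day includes every mixture. Sharing a parameter, though, asserts that your treatment cannot change it. An inhibitor's proportion can change a stall's duration whenever the stalled enzyme reloads from solution, since drawing substrate ends the stall and drawing inhibitor continues it.

Your fit would return a deceptively precise compromise, too long for 1:9 and too short for 3:1, and push the mismatch into the amplitudes.

EF-G stalls become several times longer across this range, as well as more numerous, probably through exchange of GDPNP for GTP on the ribosome. Pool days within a ratio, but never ratios. Add a GTP-only control, and fit two exponentials to each condition by maximum likelihood, with the slow lifetime and fraction both free. Plot each against the ratio. A rising fraction alone fits an intrinsic lifetime, while a rise in both supports exchange.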